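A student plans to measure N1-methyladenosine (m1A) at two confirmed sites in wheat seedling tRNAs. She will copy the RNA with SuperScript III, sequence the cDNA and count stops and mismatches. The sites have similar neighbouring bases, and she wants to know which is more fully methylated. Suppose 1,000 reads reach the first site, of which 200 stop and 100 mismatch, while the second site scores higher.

**What does the first site's count show?** Divide stops plus mismatches by arriving reads: 300/1,000 gives 30%, a plausible minimum for its methylated fraction.

**Is it less methylated than the second?** That does not follow. In yeast 25S rRNA copied with SuperScript III, two equally methylated sites give very different signals despite similar-looking neighbours. How far this extends to wheat tRNA is uncertain.

**What should she write?** She should report a weaker signal at the first site, and rank methylation only after measuring each site independently.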